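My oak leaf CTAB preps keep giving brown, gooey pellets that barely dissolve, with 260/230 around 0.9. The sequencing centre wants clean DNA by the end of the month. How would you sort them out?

That sounds like oxidised polyphenols (the brown) plus polysaccharides (the goo), so I'd re-extract with a sorbitol prewash.

Grind 50 to 100 mg of the youngest leaves in liquid nitrogen. Wash two or three times in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and 1% fresh mercaptoethanol. Lyse in CTAB with 2% PVP and 1% mercaptoethanol, then extract twice with chloroform.

Add half a volume of 5 M NaCl to keep polysaccharides dissolved, precipitate briefly with room-temperature isopropanol, and wash twice in 70% ethanol without overdrying.

Trial four samples first, aiming for 260/230 above 1.8. If they fall short, use a DNeasy PowerClean Pro cleanup, or Genomic-tips for long reads.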